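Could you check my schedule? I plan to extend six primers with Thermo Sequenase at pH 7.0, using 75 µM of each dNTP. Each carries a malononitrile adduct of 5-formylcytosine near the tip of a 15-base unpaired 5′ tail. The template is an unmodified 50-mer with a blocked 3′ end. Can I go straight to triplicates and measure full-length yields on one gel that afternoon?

Your plan brings to mind reactions in which two substrates vie for a site and one leaves the enzyme stuck, so that the mix needs adjusting before yields mean much. When Thermo Sequenase copies this adduct at pH 7.0, it inserts A or G and pauses after A. People then lower dATP to 37.5 µM and raise dGTP to 150 µM.

That requires the adduct to serve as template, however. Yours sits behind the starting point of synthesis, and the blocked template can't be extended to copy the tail. Nothing is ever inserted opposite it. Keep your equal concentrations, set up all eighteen reactions together, and run the gel that afternoon.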